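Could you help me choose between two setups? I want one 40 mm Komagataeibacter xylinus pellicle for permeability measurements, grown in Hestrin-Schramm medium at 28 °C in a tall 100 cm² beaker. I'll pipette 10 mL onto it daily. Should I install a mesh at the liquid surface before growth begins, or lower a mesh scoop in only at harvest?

With the scoop, your product would spend weeks adrift while liquid lands on top of it. Anything that grows only at a surface risks being superseded once it goes under, because fresh growth follows the surface.

Your pellicle will get heavier, and even that 1 mm daily feed can sink it. Successive replacements would give you separate sheets, and flow between them could spoil your permeability measurements.

Install the mesh at the outset, so that it anchors the first pellicle. Use woven stainless steel with roughly 1 mm openings, which cellulose can grow into and still be peeled from. It won't attach at around 0.2 mm, and you lose more during harvest at 2 mm. Mount it rigid and level, bring the inoculated medium's meniscus to it, and start feeding once the pellicle has formed there. Leave it fixed throughout the six or seven weeks of feeding.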